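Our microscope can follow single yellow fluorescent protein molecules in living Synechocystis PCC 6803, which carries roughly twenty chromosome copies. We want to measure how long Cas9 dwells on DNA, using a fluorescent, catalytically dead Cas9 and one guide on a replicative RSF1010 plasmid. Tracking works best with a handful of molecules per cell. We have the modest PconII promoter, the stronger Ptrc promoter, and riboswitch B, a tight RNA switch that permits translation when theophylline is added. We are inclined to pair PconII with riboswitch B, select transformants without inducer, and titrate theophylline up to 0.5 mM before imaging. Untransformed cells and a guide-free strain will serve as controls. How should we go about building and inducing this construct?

A handful of molecules is a very small expression target. A cell two micrometres across holds about four femtolitres, so five molecules amount to roughly two nanomolar. If the protein is stable and cells double every twelve hours, maintaining that number takes only one new molecule every three or four hours.

RSF1010 is present at roughly ten to thirty copies per cell, each transcribing the gene. Even if these sustained just five messages, each normally translated ten times an hour, a 1% leak through the riboswitch would maintain about nine proteins. Those rates are illustrative, but they show that a tight switch could meet the target with no inducer. Adding theophylline could then crowd the cell with overlapping spots, and Ptrc would make that more likely. Toxicity during selection concerns me much less at such low uninduced levels.

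Would twenty chromosomes demand more protein? They supply about twenty targets for a unique guide, but dwell measurements do not require those sites to be filled. A few molecules can each find a site, while a large excess would mostly add unbound background.

Pigment fluorescence could pass for sparse spots, and nonspecific pauses could pass for target binding. The microscope already resolves single molecules in this organism, however, and the untransformed and guide-free controls address those two possibilities.

Bleaching is harder to dismiss, because a bleached molecule disappears just as a departing one does. Dead Cas9 can remain on a matched target for many minutes or longer, whereas the fluorophore survives seconds of continuous excitation at best.

I would build PconII with riboswitch B and select without inducer, as proposed, but image uninduced cells first and treat zero theophylline as the likely working condition. I think leak is more likely than not to suffice, so add small doses only if spots are too rare. For the dwell measurements, vary the dark interval between exposures so that bleaching can be separated from release.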